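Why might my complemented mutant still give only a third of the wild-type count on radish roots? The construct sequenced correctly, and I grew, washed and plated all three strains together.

My first suspicion, if the complement is on a plasmid, is that it's being lost on the roots, where there's no antibiotic selection. Correct sequence doesn't guarantee retention or the right expression, and handling the strains together makes a processing difference unlikely.

First check that the gap holds on log counts across independent experiments, because threefold is only half a log and can be within plant-to-plant scatter. If the complement is well above the mutant, you already have partial rescue, which is common and reportable. If it matches the mutant, you have no evidence of rescue yet.

These are the causes I'd work through:

- The plasmid is unstable or costly. Plate root homogenate without antibiotic, then patch about 100 colonies onto selective agar. Many sensitive colonies indicate loss, while a reduced count for wild type carrying empty vector indicates burden. A single chromosomal copy, using mini-Tn7 if your species allows, usually fixes both.
- Expression is too high, too low or mistimed. Use the native promoter with a few hundred bases of upstream sequence, taken from the front of the operon if there is one. RT-qPCR against wild type will show a mismatch, and if the construct also impairs wild type more than empty vector does, suspect overexpression.
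- The mutation is polar on downstream genes. This becomes my top suspect for an insertion within an operon. Check downstream transcripts, then complement with those genes included or make an unmarked, in-frame deletion.
- The mutant carries a second mutation. Test an independently made mutant, or sequence its genome alongside the parent.

For the next run, I'd compare wild type and mutant, each with empty vector and with the construct, using about ten roots per strain. Plate the inocula to confirm equal doses, count everyone on the same nonselective medium, and include the patch test, since it is the quickest discriminator.

If rescue stays partial, restore the wild-type allele at its native locus. Full recovery rules out a second mutation, although polarity still needs its own check.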